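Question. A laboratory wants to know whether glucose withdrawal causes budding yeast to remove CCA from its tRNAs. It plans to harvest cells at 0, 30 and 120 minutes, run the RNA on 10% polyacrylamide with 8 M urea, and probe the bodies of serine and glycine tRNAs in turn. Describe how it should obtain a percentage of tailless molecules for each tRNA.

Model answer. The measurement requires recognising a slightly shortened version of a strongly structured molecule. Denaturing gels sort by length to the extent that they erase differences in shape. If some structure remains, a small deletion might slow a strand, speed it up, or leave it unresolved.

Here each tRNA would lose just three nucleotides. A new upper band could be discarded as a precursor, and the laboratory would wrongly report no trimming. Alternatively, it could swap the bands and invert the percentages.

Such a reversal occurs in starved Trypanosoma brucei, whose CCA-less threonine tRNA runs above the longer, intact form on 8% polyacrylamide with 7 M urea. Its cause is uncertain, and it does not establish the direction for yeast or for this gel. Each tRNA therefore needs its own 3′-end assignment.

Deacylate the RNA and split it. Leave one part alone, subject another to adapter ligation with a splint requiring complete CCA, and give a third CCA-adding enzyme. Ligation should move only intact molecules, whereas repair should move trimmed ones to the mature position, whether up or down. Confirm that any candidate band follows tailless sequencing reads through withdrawal and refeeding. Only then calculate 100 times trimmed signal divided by trimmed plus intact signal.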